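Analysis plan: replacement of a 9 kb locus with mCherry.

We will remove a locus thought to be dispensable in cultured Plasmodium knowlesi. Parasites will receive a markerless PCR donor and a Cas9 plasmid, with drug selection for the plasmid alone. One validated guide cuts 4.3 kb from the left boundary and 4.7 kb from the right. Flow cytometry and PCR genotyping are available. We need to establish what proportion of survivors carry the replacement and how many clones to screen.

The conventional plan would assume that very few survivors are edited at these distances, and would require two guides or hundreds of clones. That assumption can be more than tenfold too low in P. knowlesi, probably because parasites without canonical end joining generally die unless they repair from the donor.

We will therefore retain one guide and use arms of at least 800 bp. We anticipate roughly half of survivors being edited, about four times what 400 bp arms would offer. Arms will be fused to the insert one at a time with nested primers, keeping the donor under about 6 kb.

Because support for this forecast is limited, the screen will be sized from our own mCherry-positive fraction, p, measured after recovery at around two to three weeks. Early fluorescence includes unintegrated donor and will be excluded. Neither junction bands nor recovery time will be used to estimate p.

We will screen twelve clones or ln(0.05)/ln(1 − p), rounded up, whichever is greater. Acceptance requires both junctions and absence of the deleted sequence.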